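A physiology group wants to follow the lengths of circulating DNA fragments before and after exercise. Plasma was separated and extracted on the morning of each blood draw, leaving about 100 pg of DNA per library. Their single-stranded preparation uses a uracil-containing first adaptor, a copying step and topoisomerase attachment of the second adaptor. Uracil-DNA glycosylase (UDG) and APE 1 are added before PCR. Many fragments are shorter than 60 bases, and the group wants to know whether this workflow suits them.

The answer follows from asking which molecules in the tube contain uracil.

With so little input, adaptors greatly outnumber fragments and readily form dimers. A size cut would discard the short inserts along with them. Placing a uracil in the first adaptor offers another route, because UDG removes that base and APE 1 cuts the resulting site, destroying the dimer.

These enzymes also act on uracil within a sample. In ancient DNA, long deamination has converted many terminal cytosines to uracil. Because topoisomerase attaches the second adaptor to the original strand, the copy still needs that strand for fill-in when digestion occurs. Such libraries can lose their 3′ C-to-T signal despite ordinary yields, and they call for an abasic dSpacer in the adaptor and no digestion.

This DNA, however, was extracted from plasma on the morning it was drawn. It has negligible uracil, so the enzymes have almost nothing to attack in the inserts. Digestion also suppresses dimers better than dSpacer at very low input. The group should keep its workflow:

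1. Use the short, 5′-phosphorylated uracil adaptor in HPLC-purified form. Purity matters, probably because topoisomerase turns unphosphorylated contaminants into dimers.
2. Ligate it to the denatured DNA and copy with a uracil-tolerant polymerase such as Taq.
3. Attach the second adaptor with topoisomerase and purify.
4. Add 1 µL of UDG and 1 µL of APE 1 to the 50 µL PCR mix, and incubate at 37°C for 15 minutes.
5. Hold at 72°C for five minutes to fill the nick before any denaturation, then amplify with a uracil-tolerant polymerase.
6. Examine a blank and a dilution series to learn where dimers begin to appear.

Digestion can keep libraries clean down to a few tens of picograms, so 100 pg is a reasonable starting amount.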